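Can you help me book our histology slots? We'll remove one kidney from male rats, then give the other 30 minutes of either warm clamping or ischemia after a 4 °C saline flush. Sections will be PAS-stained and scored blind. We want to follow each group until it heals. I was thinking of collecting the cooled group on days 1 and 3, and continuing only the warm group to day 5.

Your calendar assumes that a protective step has no cost, although that step also swaps out the tissue's natural fluid. During oxygen deprivation, such a swap can outweigh the benefit of cold, probably because cells with failing pumps swell in unbuffered salt. Your saline group may therefore heal last, and you would stop collecting just when the difference is clearest.

Warm clamping for 30 minutes is mild, with necrosis largely gone by day 5, whereas cold saline can leave both necrosis and dysfunction at that point. Book days 1, 3 and 5 for both groups, with creatinine each time, and reserve a later slot. Other labs' results are mixed, so check the ordering in a pilot and test two-sided. If you want a gentler cooled group, add HTK preservation solution at 4 °C.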